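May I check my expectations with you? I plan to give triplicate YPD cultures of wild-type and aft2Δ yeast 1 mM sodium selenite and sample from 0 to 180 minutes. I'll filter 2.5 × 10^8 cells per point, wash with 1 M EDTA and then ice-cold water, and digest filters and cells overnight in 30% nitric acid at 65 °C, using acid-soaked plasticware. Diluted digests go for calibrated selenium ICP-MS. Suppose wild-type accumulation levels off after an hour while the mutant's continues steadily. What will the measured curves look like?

The measured curves should follow the real accumulation. Both will start low, the wild type will rise and flatten at about 60 minutes, and aft2Δ will keep climbing through 180 minutes, so the gap should be clearest in your last samples.

I did wonder whether background selenium could pass for uptake, so let me put rough numbers on it. Your 2.5 × 10^8 cells amount to a few milligrams of dry mass and around 10 microlitres of cell volume. Selenite at 1 mM is 79 micrograms of selenium per millilitre, so merely matching the outside concentration would put about 0.8 micrograms in each sample, and yeast can accumulate well beyond that by converting selenite into organic and elemental forms. Untreated cells, filters and clean acid should contribute something on the order of nanograms. Argon-based interferences in the ICP-MS add a baseline, but with the usual isotope choice and calibration blank it is small at these amounts.

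The largest potential source is the dosed medium left on the filter. Fifty microlitres would carry about 4 micrograms before washing, but selenite is very soluble, and two washes should remove nearly all of that liquid. Whatever remains would be similar for both strains and every treated time point, because you filter the same number of cells from medium of much the same concentration. It could lift both curves slightly, but it could not make one level off while the other rises for two more hours.

Overnight hot nitric acid should recover the accumulated selenium comparably from both strains, and sampling equal cell numbers keeps differences in growth from simply putting more cells in one digest. Plot selenium per 10^8 cells with the spread of your triplicates, and you can read the divergence as continued net accumulation in the mutant.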